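Can identical treatment make an unfair comparison? Two DNA constructs injected into the cytoplasm of medaka fish eggs yield similar amounts of protein. In the yolk, one yields several times more, possibly because the surrounding tissue favours its promoter.

Neuroscientists seeking geometric structure in neural activity face a similar choice. Sampling the most active moments favours real recordings, whereas sampling at random favours simulations without rhythms. The mechanisms differ, but in each field one shared decision shapes the ranking.

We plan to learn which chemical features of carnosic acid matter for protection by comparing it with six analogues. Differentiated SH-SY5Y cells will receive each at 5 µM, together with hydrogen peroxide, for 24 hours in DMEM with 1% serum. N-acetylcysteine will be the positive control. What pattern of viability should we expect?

Seven candidates are being compared against one backdrop, which may hold the best of them down to the level of the rest. The medium is our injection site or sampling rule, and a false tie would suggest that the chemical changes make no difference.

Expect little rescue by the parent compound; the analogues cannot be predicted. For reasons still unknown, this medium obscures protection that carnosic acid gives in Neurobasal, even without pretreatment. N-acetylcysteine works in either, so the assay will seem sound.

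Run the series also in cells transferred a day earlier to serum-free Neurobasal-A with 0.4% antioxidant-free B27. Titrate peroxide for each medium, use closely spaced doses that include 5–10 µM, and confirm that the parent protects before interpreting any analogue.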